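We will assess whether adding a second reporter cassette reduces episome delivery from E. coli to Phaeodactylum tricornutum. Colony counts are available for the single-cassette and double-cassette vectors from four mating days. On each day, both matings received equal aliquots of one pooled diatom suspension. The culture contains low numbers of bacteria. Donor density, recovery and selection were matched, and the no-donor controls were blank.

Exconjugant counts depend on how the recipients were grown, with 5% LB in the ½×L1 growth agar roughly doubling colonies per cell. That could masquerade as a vector effect if the vectors went into diatoms from different media, even at matched density. Here, each day's matings shared one suspension, so growth history cannot separate them.

We will therefore use the ordinary paired analysis. We will calculate each day's log ratio of double-cassette to single-cassette colonies, average these, and back-transform the mean and its 95% t interval. No adjustment for medium is needed.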